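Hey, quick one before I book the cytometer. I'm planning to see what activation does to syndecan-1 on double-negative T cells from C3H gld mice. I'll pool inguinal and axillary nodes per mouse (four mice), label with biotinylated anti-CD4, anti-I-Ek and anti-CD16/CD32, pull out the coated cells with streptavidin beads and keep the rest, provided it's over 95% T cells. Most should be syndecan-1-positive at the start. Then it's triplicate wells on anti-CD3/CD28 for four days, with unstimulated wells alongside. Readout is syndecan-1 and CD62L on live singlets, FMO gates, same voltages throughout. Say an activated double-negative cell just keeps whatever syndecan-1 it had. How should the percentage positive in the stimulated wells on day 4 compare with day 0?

It will probably fall, perhaps a lot, even if every double-negative cell keeps its syndecan-1.

What I'd ask is whether any syndecan-1-negative cells left in the prep could outgrow the rest, and here they can. Your cocktail has no anti-CD8, so conventional CD8 cells stay in and count towards your 95% T cells. They are largely syndecan-1-negative and divide vigorously on anti-CD3/CD28, whereas gld double-negative cells generally proliferate less well and many die in culture.

As a rough illustration, start with 80 positive cells, 10 negative double-negative cells and 10 CD8 cells. If the CD8 cells divide four times while the others just hold their numbers, you go from 80% positive to 80 out of 250, or 32%. The unstimulated wells won't have that outgrowth, so it would look just like activation-induced loss.

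I'd add biotinylated anti-CD8 to the depletion, then stain for TCRβ, CD4 and CD8 on both days so you can read syndecan-1 within the double-negative gate. A division dye and counting beads will show which cells expanded.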